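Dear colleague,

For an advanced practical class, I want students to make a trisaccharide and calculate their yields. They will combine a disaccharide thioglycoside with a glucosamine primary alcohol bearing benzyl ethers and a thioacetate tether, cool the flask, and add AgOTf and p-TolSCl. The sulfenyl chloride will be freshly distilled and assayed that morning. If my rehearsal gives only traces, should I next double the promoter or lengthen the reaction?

Dear colleague,

Stale sulfenyl chloride is the obvious worry, but a same-day assay disposes of it. Notice, though, that the reagent will arrive with two possible targets in front of it. When a low yield comes from reaction at the wrong one, extra reagent can feed the damage, and extra time won't reverse it.

The unwanted target here is probably the tether's thioester, which offers a second sulfur to a promoter meant for the thioglycoside. Either adjustment could waste more acceptor and persuade you to drop a workable exercise.

Try a different sequence. Premixing with a thioester acceptor can yield next to nothing, with NIS/TfOH as well, while consuming the promoter with the donor first can yield about 70%. Write the handout so that only the donor, dichloromethane and sieves are cooled to −78 °C. Students add 3 equivalents of AgOTf, wait five minutes, and measure in just 1.0 equivalent of p-TolSCl by microsyringe. Have them show you a TLC plate free of donor before you hand over their 0.9 equivalent of acceptor, which they add slowly before warming to −20 °C over an hour.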